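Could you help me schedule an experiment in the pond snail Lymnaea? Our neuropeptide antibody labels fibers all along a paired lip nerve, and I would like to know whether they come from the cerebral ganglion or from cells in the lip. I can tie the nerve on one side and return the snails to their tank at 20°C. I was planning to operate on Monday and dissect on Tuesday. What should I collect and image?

Move your main collection to Thursday, and keep some snails beyond that. Tuesday sounds reasonable if fast transport piles peptide against the knot, but that buildup may never become visible. In the Aplysia esophageal nerve near 15°C, the useful sign is fading of disconnected axons, which takes about three days and probably reflects degeneration. The evidence is narrow, and your species and temperature need their own time course.

1. Tie tightly enough to interrupt the axons, leaving the opposite nerve untouched.
2. Fix groups at three days and later, perhaps five and seven. Add an earlier group if you can, but treat unchanged staining as inconclusive.
3. Stain both nerves together, still attached to the ganglia, and use identical imaging settings.
4. Compare each whole segment with the matching control stretch. A difference across the knot alone cannot separate gain from loss.

Dimming between ganglion and knot points to cell bodies mostly in the periphery. Dimming toward the lip points to central ones. Confirm by combining immunostaining with several biocytin backfills toward the suspected source.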